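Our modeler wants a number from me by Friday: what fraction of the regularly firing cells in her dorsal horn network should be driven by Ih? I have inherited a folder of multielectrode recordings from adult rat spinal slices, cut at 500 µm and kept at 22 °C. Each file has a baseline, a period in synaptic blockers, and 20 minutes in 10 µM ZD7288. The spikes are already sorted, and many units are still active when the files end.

The natural first move is to count the units that stopped and send her that fraction. But in slices this thick and cool, ZD7288 can take 70–90 minutes to remove nearly all of Ih. These files probably end during partial block, so her network would get too few Ih-driven cells. I can't rescue the estimate by picking units whose rates have flattened, because firing can hold steady while the current shrinks. I need new recordings.

First I'll establish the exposure. I'll voltage-clamp a few neurons at the depth, temperature and flow used for the arrays, stepping from about −60 to −130 mV for 1.5 seconds. Ih is the steady-state current minus the instantaneous current. I'll plot 1 − I(t)/I(baseline) during the drug and find where it settles near one. If I can't get the patch rig, I'll use 90 minutes, remembering that this figure has only a little evidence behind it.

Then I'll record baseline for minutes 0–10 and apply 5 µM NBQX with 20 µM picrotoxin from minute 10 onward. That matters for her model, since a cell that merely loses its input shouldn't be built as a pacemaker. Minutes 35–40 give my control rate. ZD7288 at 10 µM runs from minute 40 to 130, and minutes 125–130 give my test rate.

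Among units that survive synaptic blockade, I'll select those whose interval standard deviation divided by the mean is below 0.5, using burst onsets for bursters. Her number is the share of these that fall to 20% of control or less. I'll follow waveforms so that lost units don't count as silenced, and run vehicle for the same duration to check rundown.

Today I'll tell her that the old files probably underestimate the fraction. Even the new value will need a caveat, because prolonged ZD7288 can affect other channels and transmitter release.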